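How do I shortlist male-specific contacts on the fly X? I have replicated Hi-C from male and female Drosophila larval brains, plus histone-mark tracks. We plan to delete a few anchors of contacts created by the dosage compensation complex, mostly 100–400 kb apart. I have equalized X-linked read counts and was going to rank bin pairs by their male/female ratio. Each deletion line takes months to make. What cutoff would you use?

Best answer: Fix the background before choosing a cutoff. Female X homologs pair, while the male X lies alone. Simulations predict that a lone fibre makes relatively more distant contacts even with unchanged chromatin states, probably because it bends more easily. Equal read counts leave this intact, so your ranking could favour distant pairs that owe nothing to compensation.

Balance each X separately, omitting the first two diagonals. Calculate the median signal P(s) at each separation in each sex, then rank by (male contact/male P(s))/(female contact/female P(s)). Let variation between replicates guide the cutoff.

That removes the broad trend, whatever its cause. To see what pairing alone might do to your candidates, simulate a state-labelled X polymer twice, once with homologs tethered and once with them apart and free to refold, holding everything else fixed. Score those maps identically, and favour reproducible candidates that exceed the simulated change. Phased female cis reads cannot replace this, since those chromosomes folded while paired.

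The prediction rests on one model, which only partly explains the male X's scattered strong contacts. Check whether your favourites weaken after depleting the complex before making deletions.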